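Anything that responds late can be mistaken for something that cannot respond, if I borrow my schedule from quicker cases. I have been reading about mice with deficient uterine glands and weak progesterone signalling. The implantation signal LIF fails in them on the usual fourth day, which makes rescue seem impossible. It works on the fifth, once the uterus has caught up. Now to my own job.

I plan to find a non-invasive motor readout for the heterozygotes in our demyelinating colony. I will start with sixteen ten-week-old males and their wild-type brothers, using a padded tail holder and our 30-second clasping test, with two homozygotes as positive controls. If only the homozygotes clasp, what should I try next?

My positive controls would show only that the time suffices for extreme cases, leaving any slower response untested. The heterozygote is my lagging uterus, and 30 seconds is my day four. I could end up discarding a useful readout and calling affected mice healthy.

I can't copy the remedy by coming back tomorrow, though. This lag is counted from the moment of lifting, perhaps because the legs tire, so I need one sustained trial.

Mild cases can stay spread for a minute or two and then slowly close, while most wild types last all six minutes. I will get approval to film six unbroken minutes, stopping for distress. Blind to genotype, I will measure the angle between the hindlimbs at 1–2 and 4–5 minutes, and write "negative" only if the late angles match too.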